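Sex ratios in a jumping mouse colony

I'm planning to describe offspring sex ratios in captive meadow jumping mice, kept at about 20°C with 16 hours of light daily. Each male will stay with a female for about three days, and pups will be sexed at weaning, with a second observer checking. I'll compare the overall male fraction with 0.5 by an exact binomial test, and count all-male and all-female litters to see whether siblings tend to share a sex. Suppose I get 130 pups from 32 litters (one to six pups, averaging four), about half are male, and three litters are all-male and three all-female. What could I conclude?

My first thought is that six single-sex litters might look like clustering, but small litters produce these easily. With independent, equally likely sexes, a singleton is always single-sex, a pair is half the time, a trio a quarter of the time, and a litter of four an eighth of the time. Thirty-two litters of exactly four would give four such litters, and a plausible spread from one to six raises that to roughly six. I would need around ten or more to suspect an excess, so small litters have created no false pattern here. I can get the exact expectation by summing 0.5 raised to the power of litter size minus one across my litters.

I also wonder about deaths before weaning. Sex-biased losses could hide a skew at birth, but they would have to be substantial and happen to cancel it. Nothing suggests that, and I am describing weaned pups anyway.

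I would conclude that the sex ratio at weaning in this colony is consistent with 1:1, with a 95% interval of roughly 41–59% male, and that there is no evidence that siblings tend to share a sex. Six single-sex litters is about what chance predicts, although a modest bias or weak clustering could go undetected.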